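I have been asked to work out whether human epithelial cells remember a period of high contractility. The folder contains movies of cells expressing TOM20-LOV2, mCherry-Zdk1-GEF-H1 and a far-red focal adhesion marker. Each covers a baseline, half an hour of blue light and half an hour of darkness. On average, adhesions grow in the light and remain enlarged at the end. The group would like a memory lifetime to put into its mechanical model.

A quick fit could give me a memory lifetime for cells whose stimulus never ended. LOV2 reverts in tens of seconds, but this plain anchor tends to aggregate, so GEF-H1 may still be free and driving contraction.

I therefore need the cargo channel first. For each cell, I will take the minimum epifluorescence intensity in a cytosolic region away from dense mitochondria and the nucleus, correcting for bleaching. The baseline, full-release and final values give R = (F_lit − F_end)/(F_lit − F_base). I will fit adhesion decay only where R is near 1 and cargo visibly returns to mitochondria, leaving plateau and rate free. I will also note aggregates and state how many cells I excluded.

If few qualify, these movies cannot supply the lifetime. I would repeat the experiment with moxBFP between coiled-coil linkers separating TOM20 from LOV2, recording at least twice the cells needed because about half may still fail. The evidence for that redesign is narrow, so I would first test recovery at our full exposure.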